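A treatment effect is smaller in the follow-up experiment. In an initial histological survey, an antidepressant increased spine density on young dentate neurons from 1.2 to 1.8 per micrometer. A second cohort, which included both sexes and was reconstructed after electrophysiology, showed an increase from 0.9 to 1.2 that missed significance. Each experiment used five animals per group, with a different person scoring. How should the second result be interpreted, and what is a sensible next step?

The second result is compatible with the first, but too imprecise to confirm it alone. Since the controls fell too, I would suspect the preparation first. Young granule cells that are patched, filled and fixed in slices can show substantially fewer spines than perfusion-fixed cells, even when brightly labeled, possibly because new spines retract. The drop appears roughly proportional across groups, which shrinks the absolute difference, so compare treated-to-control ratios.

Density rose by 50% in one experiment and 33% in the other, and with five animals per group, that gap could easily be sampling error. One result being significant and the other not does not show that the effects differ. Initial positive findings also tend to overestimate, so the smaller effect is the safer planning figure.

Patching also selects a different subset of cells, and incomplete fills hide thin spines. Cell age matters especially, because spine density climbs steeply during the third and fourth weeks, and an antidepressant that accelerates maturation could look quite different in slightly younger or older neurons. Scorer differences come next. Including both sexes may have added variance, but two or three animals of each per group cannot establish a sex difference.

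Before using more animals, have both scorers count the same 20 or so coded segments drawn from both experiments and treatments. If the baseline gap disappears, scoring explains it, and one blinded person should rescore everything. If it persists, compare cell age, dendritic layer, dorsoventral position and fill quality. Count any labeled, unpatched young cells in the recorded slices too. A deficit relative to the survey suggests slicing or fixation, and a further deficit in filled cells suggests patching or filling.

Do not pool raw densities across preparations. Analyze log-transformed animal means with treatment, cohort and their interaction, and report each cohort's ratio and the combined ratio with confidence intervals. The interaction test will be weak, so a null result there will not prove equivalence.

If the claim matters, run one confirmatory cohort powered for an increase of about 0.3 per micrometer. For 80% power, that takes roughly 12 animals per group if the between-animal SD is 0.25, or 17 if it is 0.3. Use birth-dated cells, balanced sexes and perfusion-fixed tissue, choosing recorded cells instead only if linking spines to physiology is the aim. Fix the sample size beforehand, because topping up the second cohort until it reaches significance inflates false positives.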